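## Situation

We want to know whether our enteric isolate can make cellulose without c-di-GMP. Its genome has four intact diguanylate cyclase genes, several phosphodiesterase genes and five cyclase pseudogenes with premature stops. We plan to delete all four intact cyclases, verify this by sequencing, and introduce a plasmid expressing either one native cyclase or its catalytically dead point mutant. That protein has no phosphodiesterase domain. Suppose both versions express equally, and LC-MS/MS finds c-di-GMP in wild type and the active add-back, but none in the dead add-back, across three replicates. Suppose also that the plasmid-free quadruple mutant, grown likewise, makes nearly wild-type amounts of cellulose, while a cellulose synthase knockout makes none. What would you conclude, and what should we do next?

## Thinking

The tempting reading is that cellulose is made without c-di-GMP, so let's see which strain supports each half of that. The cellulose comes from the plasmid-free quadruple mutant, and the synthase knockout makes a false signal unlikely. The missing nucleotide comes from the dead add-back. We have never seen both in the same cells.

Can one strain stand in for the other? A dead enzyme is a good control for whether rescue needs catalysis, but it equals a deletion only if the protein does nothing else. It has no phosphodiesterase domain, so direct degradation is out. It might bind c-di-GMP at an inhibitory site, but denaturing extraction should release that, so simple sequestration would hardly explain a blank measurement.

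Could it suppress synthesis? I know that these cyclases work as dimers, each subunit contributing one GTP, so a dead subunit can poison a live partner. With all four intact genes deleted, there should be no partner left. But there are five pseudogenes, and a premature stop can leave a catalytic domain intact, be read through, or be bypassed by a downstream start. One of those products could supply c-di-GMP in the quadruple mutant and be silenced by the dead protein, though labs have had mixed results on whether this happens. That pairing is only a possibility, but neither equal expression nor sequencing the deletions excludes it, and replicates would repeat it faithfully. Since enteric cellulose synthases normally need c-di-GMP, I think a residual source is likelier than independence.

The explanations make different predictions. If the dead protein suppresses a hidden cyclase, the plasmid-free mutant should contain c-di-GMP, and the dead add-back should lose cellulose. If synthesis is independent, both should make cellulose without detectable nucleotide.

For now, I would conclude only that the four intact cyclases are dispensable for cellulose. Next, grow the plasmid-free mutant, dead add-back and wild type together, and split each culture for cellulose measurement and LC-MS/MS. Should the plasmid-free mutant also read blank, express a strong c-di-GMP phosphodiesterase in it before claiming independence, because a pool below detection could still activate the synthase.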